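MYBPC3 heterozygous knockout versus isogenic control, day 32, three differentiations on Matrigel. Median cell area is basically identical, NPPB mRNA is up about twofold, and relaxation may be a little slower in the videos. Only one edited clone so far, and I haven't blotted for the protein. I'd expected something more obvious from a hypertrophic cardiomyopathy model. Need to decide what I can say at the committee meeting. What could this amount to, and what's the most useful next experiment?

This could be a mild, early phenotype, which is plausible for a heterozygous MYBPC3 knockout. Carriers often take decades to develop hypertrophy, and impaired relaxation can precede it. In young cultures, the remaining allele can also supply nearly normal amounts of protein. Unchanged area says little either way, since these flat, immature cells can turn on hypertrophic genes without spreading further. The main alternative is clone or batch variation, either of which can shift NPPB twofold.

The most useful next experiment is a quantitative cMyBP-C western on all three differentiations. Start with 10 to 20 µg per lane on a 4 to 12% gel, looking for a band near 150 kDa, and use an N-terminal antibody to catch any truncated product. Normalize to sarcomeric alpha-actinin to allow for cardiomyocyte content. Include control lysate at 100%, 75% and 50% loading, since the reduction may be only 20 to 30%.

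Reduced protein would support haploinsufficiency. Normal levels would suggest compensation or an edit that isn't a true null, so check whether the mutant transcript is depleted or skips the edited exon. If the cells are compensating, try day 60 in maturation medium, or engineered heart tissues if available, since mechanical load can expose a phenotype.

Meanwhile, run your videos through MUSCLEMOTION, blinded to genotype. Relaxation depends on beat rate, so compare similar rates or record again at 37°C with 1 Hz pacing, faster if they outrun it. Plot each differentiation as one paired replicate. Start a second independent clone now, because that or correcting the edit is what will tie the changes to MYBPC3.

For the committee, I'd say: "In one heterozygous clone across three differentiations, NPPB is about twofold higher at day 32. Cell area is unchanged, though it can be an insensitive measure in these cells. Possible slowing of relaxation still needs quantifying. This is compatible with an early stress response, and the next steps are to measure cMyBP-C and confirm it in an independent clone."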